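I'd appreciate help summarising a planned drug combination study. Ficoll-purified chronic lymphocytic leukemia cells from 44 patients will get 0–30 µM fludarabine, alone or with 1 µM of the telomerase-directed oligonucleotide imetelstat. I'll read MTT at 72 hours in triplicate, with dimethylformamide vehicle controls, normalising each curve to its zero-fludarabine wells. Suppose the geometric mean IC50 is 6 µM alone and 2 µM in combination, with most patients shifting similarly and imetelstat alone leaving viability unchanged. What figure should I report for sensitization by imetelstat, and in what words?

MTT measures the reduction of a tetrazolium dye by metabolically active cells. Because leukemia cells of this kind barely divide in unstimulated culture, a falling signal mainly reflects cell death, with some contribution from lowered metabolism. Imetelstat could distort the comparison if it were toxic itself or altered dye reduction, but it leaves the signal unchanged alone, and normalising each curve to its own zero-fludarabine wells removes any constant proportional effect. With no interaction, the two curves would overlap and the IC50 ratio would be near one.

Ficoll preparations also contain normal lymphocytes and monocytes, which contribute signal. These are usually a small minority in this disease and are the same in both arms for each patient, so they are unlikely to create a consistent threefold shift.

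The remaining question is whether the shift requires telomerase inhibition. Imetelstat is a lipid-conjugated thiophosphoramidate oligonucleotide, and sequence-independent protein binding at 1 µM is plausible. Appreciable telomere shortening is also not expected in resting cells over 72 hours. Such an effect could account for some or all of the shift, and the solvent control cannot distinguish it from an effect on telomerase. However, it would still be sensitization by imetelstat, so it limits the explanation without changing the figure. A mismatched oligonucleotide of the same chemistry and a telomerase activity measurement would be needed to support a mechanistic claim.

The figure to report is threefold, from 6 µM divided by 2 µM, which also equals the geometric mean of the individual patients' ratios. Its confidence interval should come from the paired log IC50 differences. Suitable wording is: “In primary chronic lymphocytic leukemia cells from 44 patients, 1 µM imetelstat, which alone did not affect viability, sensitized cells to fludarabine approximately threefold in vitro, lowering the geometric mean IC50 from 6 to 2 µM in a 72-hour MTT assay.”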